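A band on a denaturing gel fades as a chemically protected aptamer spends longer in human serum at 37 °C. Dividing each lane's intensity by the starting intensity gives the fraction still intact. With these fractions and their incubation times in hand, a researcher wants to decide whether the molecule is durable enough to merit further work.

Suppose intact molecules are cut at a constant rate k. The surviving fraction is then exp(−kt), and the half-life is 0.693/k. Roughly, k = a × s, where a is the serum's nuclease activity and s is the aptamer's susceptibility.

One curve reveals only the product. Because changing the human serum can shift k more than tenfold, a fixed 24-hour threshold can accept or reject the very same molecule.

Now incubate a clinically validated aptamer of similar chemistry and identical PEG status under the same conditions. It experiences the same a, which cancels:

Candidate half-life / reference half-life ≈ s(reference) / s(candidate).

Cancellation is imperfect because sera may contain different nuclease mixtures. Therefore, calculate this ratio separately in three or more independent sera, none heat-inactivated. A large a can erase the band within an hour, so collect points from 5 minutes through 24 hours. If both curves stay flat, find a more active serum.

A ratio of at least 1 in reactive serum, with adequate lifetime in ordinary sera, supports continuing. That threshold is provisional, so replicate borderline ratios.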